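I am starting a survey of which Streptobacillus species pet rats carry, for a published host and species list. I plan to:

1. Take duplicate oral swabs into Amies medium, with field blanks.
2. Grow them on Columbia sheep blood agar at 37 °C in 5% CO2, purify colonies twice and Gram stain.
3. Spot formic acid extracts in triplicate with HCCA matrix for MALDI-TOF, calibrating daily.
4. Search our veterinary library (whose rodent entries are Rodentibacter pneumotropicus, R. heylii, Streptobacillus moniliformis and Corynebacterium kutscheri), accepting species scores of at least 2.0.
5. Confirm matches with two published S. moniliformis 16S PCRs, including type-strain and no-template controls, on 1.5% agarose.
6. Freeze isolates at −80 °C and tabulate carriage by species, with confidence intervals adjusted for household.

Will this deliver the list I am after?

Your list depends on both recovering the organisms and telling their species apart. Streptobacillus is fastidious and can be overgrown by oral flora, but blood agar with carbon dioxide should support it, so this mainly makes your carriage figures minimum estimates. Field blanks and repeated purification deal reasonably with contamination and mixed cultures, and daily calibration covers mass drift.

Naming the isolates is harder. Your rodent library contains only one Streptobacillus, yet relatives such as S. ratti and S. notomytis also occur in rats. They are associated particularly with black rats, but their absence from pets is something your survey must test. A search can only return the nearest available entry, so a relative would either pass as S. moniliformis or score below 2.0 and drop out before confirmation. The threshold does not show that an isolate fits this species better than one the library lacks.

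The PCRs appear to offer independent confirmation, but they share that weakness. The 16S gene is very similar across the genus, and primers designed for S. moniliformis may amplify its relatives, giving bands of the same size. The type strain shows that the reaction works, and the no-template control shows that the reagents are clean. Neither shows that other species are excluded. All three tests could thus agree on a list containing only S. moniliformis, whatever else the rats carried, although results differ between laboratories on whether relatives actually pass these tests.

I am confident that the plan risks hiding other species, although S. moniliformis may well prove dominant. I would keep the sampling and culture and make two changes. First, retain every isolate with plausible Streptobacillus colony and Gram morphology, including those with low scores, no match or negative PCRs, taking several colonies per rat. Second, assign species by sequencing a discriminating housekeeping gene, such as groEL or gyrB, against type-strain sequences from across the genus, reporting poor matches as unassigned. MALDI-TOF then serves as a useful screen, and the published names rest on a method able to separate them.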